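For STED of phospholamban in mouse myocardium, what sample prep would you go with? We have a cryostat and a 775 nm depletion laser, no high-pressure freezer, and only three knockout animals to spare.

I would use lightly fixed, thin cryosections. You don't need high-pressure freezing for STED.

Perfuse with PBS containing about 30 mM KCl to relax the heart, then 2% methanol-free PFA. Postfix 2 mm slices for one to two hours at 4 °C, sink in 30% sucrose, and freeze in OCT using chilled isopentane. Cut 5 µm longitudinal sections directly onto coated #1.5H coverslips, keeping the tissue close to the objective.

Quench with 100 mM glycine, permeabilize in 0.1% Triton X-100 for 10 minutes, block, and incubate with primary overnight at 4 °C, titrating around 1:200. Use a STAR RED or STAR 635P secondary, with Alexa Fluor 594 for a second target such as SERCA2a. With a mouse primary, block endogenous IgG with anti-mouse Fab or use a directly labeled antibody. Mount in ProLong Diamond, or a nonhardening medium if axial dimensions matter.

Optimize entirely on wild types, including one perfused with 3% glyoxal in PBS and postfixed overnight at 4 °C, which may leave epitopes more accessible. Omit the acetic acid and ethanol used for brain, since they can weaken heart staining and strongly acidified recipes shrink the fibers. Glyoxal may not beat brief PFA, so choose by striation contrast under STED, and suspect artifact if phospholamban outlines the plasma membrane. Then process the knockouts alongside matched controls. Several blocks from each heart, stored at minus 80 °C, will provide plenty of specificity controls.

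If labeling is patchy, try snap-frozen tissue with 10 minutes of PFA after sectioning, accepting poorer membrane preservation. Isolated myocytes give lower background if tissue context is unimportant. Avoid phospho-sensitive antibodies when mapping total phospholamban, since phosphorylation changes during harvest can alter their binding.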